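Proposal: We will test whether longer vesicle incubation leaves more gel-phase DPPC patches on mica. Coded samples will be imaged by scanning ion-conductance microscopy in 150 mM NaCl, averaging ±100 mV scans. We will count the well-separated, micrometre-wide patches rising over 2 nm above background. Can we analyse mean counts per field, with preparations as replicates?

Review: Observer bias is the usual objection to counting, but the samples are coded.

The threshold does rely on a reading that responds to two properties, and an incidental one can distort group rankings. Mice with spinal compression, for example, can walk worse despite better motor capacity, probably because of pain. Here charge affects height: pipette standoff is greatest near neutrality and smaller for either sign, so averaging fails to cancel it, and a 5 nm bilayer can read nearly 9 nm.

To alter this answer, however, that error must move patches across the threshold. A near-neutral bilayer such as DPPC on mica should read at least about 4 nm at either bias, well above the threshold, so each patch counts once regardless, and no thickness is being claimed.

Proceed as written. Sample equal-sized fields at random, average the counts within each preparation, and compare incubation times using those means.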